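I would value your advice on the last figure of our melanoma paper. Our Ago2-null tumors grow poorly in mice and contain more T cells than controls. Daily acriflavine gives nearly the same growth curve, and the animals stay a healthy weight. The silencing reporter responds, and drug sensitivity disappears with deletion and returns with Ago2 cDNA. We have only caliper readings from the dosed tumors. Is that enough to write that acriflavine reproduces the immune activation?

That sentence needs two more experiments. You have evidence that the growth effect involves Ago2, but an injected drug also acts on the host. Acriflavine is a topoisomerase inhibitor as well, and it may leave tumors with around half their usual leukocytes while the mice look perfectly well.

First, ask whether lymphocytes are needed. Put vehicle, drug, wild-type and null groups into both immunocompetent and Rag2-deficient animals. Express each intervention's mean volume as a fraction of its control, and test its interaction with host on the log scale. Be prepared for deletion to lose its advantage in deficient animals while acriflavine keeps working.

Second, measure which way infiltration moves. Obtain absolute CD45+ and subset counts per milligram after about five days, plus a later harvest. Should they fall, sample spleen, blood and dosed null tumors for wider depletion.

This pattern is thinly documented and not seen consistently across labs, so your melanoma needs its own test. Unless both experiments match deletion, build the immune claim on genetics and try another compound before adding checkpoint blockade.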